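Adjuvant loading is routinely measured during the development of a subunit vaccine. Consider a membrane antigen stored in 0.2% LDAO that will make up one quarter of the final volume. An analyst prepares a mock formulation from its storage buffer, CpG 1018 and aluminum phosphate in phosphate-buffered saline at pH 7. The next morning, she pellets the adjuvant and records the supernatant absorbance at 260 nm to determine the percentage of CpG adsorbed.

The customary calculation assigns all missing CpG to the adjuvant, overlooking other routes out of solution. Here the storage buffer contributes a final 0.05% LDAO, enough to remove unbound CpG even at neutral pH and physiological ionic strength. Precipitation is the likely mechanism, although no cloudiness need appear. Partial uptake by a negative adjuvant such as aluminum phosphate should therefore suggest detergent incompatibility first. A buffer-matched control cannot reliably correct for this, because it is also subject to loss.

The remedy is to establish recovery before measuring binding. Process aluminum-free CpG with no LDAO and with each proposed level, keeping the timing and centrifugation identical. Read against matched blanks and divide each supernatant concentration by the detergent-free value. Only where this ratio is 1 within replicate error should binding be calculated as 1 − (supernatant concentration/control concentration). Otherwise, reduce LDAO as antigen solubility permits and retest, including in the complete formulation.

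Laboratories have not seen this effect uniformly, so readers should verify it under their own conditions.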